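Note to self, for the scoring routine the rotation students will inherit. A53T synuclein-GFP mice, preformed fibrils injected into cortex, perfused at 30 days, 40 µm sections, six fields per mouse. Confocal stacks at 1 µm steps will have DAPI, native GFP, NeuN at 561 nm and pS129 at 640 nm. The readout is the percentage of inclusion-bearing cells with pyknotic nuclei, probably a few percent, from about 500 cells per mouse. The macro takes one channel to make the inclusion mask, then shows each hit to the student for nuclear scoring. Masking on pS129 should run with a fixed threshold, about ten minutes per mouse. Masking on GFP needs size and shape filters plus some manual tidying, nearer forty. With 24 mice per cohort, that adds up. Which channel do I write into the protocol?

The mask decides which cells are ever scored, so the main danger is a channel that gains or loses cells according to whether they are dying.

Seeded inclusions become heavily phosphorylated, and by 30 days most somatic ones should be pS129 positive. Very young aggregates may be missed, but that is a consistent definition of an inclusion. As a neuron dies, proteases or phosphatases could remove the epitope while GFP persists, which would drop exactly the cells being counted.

Which mask would allow that error to be discovered? Starting from GFP, every hit can still be scored for pS129, so negative inclusions remain in the record. Starting from pS129, they are never presented at all. With only about fifteen pyknotic cells per mouse, a handful of such omissions would change the answer substantially. GFP has its own risk, since soluble protein in a shrunken cell might resemble an inclusion, but those hits can at least be examined.

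Whether the omissions really occur cannot be inferred, and the answer rests on limited experimental findings in this model. A few GFP inclusions are pS129 negative, and they often accompany pyknotic nuclei. Loss of the epitope is only one possible explanation, and the proportion affected is uncertain.

The protocol should specify GFP, at sixteen hours per cohort instead of four. Filters should be set on unseeded transgenic sections to accept intense, compact or flame-shaped signal and reject uniform somatic fluorescence. Pyknosis and pS129 are scored afterwards, and splitting the pyknosis rate by pS129 status will reveal the effect in these animals. Before handover, ubiquitin staining in place of NeuN on a few spare sections would help confirm that the pS129-negative hits are true aggregates.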